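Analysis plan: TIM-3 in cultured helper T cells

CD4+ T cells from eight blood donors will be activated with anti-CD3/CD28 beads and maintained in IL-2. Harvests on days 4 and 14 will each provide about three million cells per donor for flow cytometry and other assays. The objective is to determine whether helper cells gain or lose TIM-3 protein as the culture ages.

The primary outcome will be total TIM-3, with surface TIM-3 reported beside it. Human CD8+ effectors expanded this way can hold so much of the protein internally by day 14 that intact-cell staining shows a decline despite an overall gain. Whether CD4+ cells do this is uncertain, so neither direction will be assumed.

Each harvest will receive a fixable viability dye and anti-CD4 before division into two tubes. Both will be stained with saturating anti-TIM-3 on ice, washed, fixed in 2% paraformaldehyde, permeabilized and blocked with serum. The total tube will then receive the same conjugate for 30 minutes, and the surface tube will receive buffer. The second stain will be titrated on TIM-3-negative cells, since fluorescence-minus-one controls cannot reveal nonspecific binding.

Background-subtracted medians will define surface signal S and total signal T. Each donor will contribute S(day 14)/S(day 4) and T(day 14)/T(day 4). A surface ratio below one will be interpreted as protein loss only if the total also falls. Whole-cell immunoblots from both harvests will be used to validate the total stain.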